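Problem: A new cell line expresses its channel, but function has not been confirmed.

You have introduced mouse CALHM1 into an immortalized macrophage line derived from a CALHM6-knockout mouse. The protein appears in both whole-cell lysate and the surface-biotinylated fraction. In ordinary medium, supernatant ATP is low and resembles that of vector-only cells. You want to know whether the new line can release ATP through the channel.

Explanation: Lowering extracellular calcium releases ATP when a channel that calcium holds shut is already in the plasma membrane. The test fails for CALHM6, even at high expression, probably because that protein remains internal until recruited. Its contribution is measured by collecting ATP for about three hours in calcium-containing medium with poly(I:C), LPS and 1 mM ARL 67156.

Your cells, however, carry CALHM1, and it is on the surface. Low release in ordinary medium is expected, and the conventional calcium-removal test applies.

Action:

1. Seed the new line and the vector control at the same density.
2. Gently replace the medium with calcium-containing buffer in half the wells and calcium-free buffer with chelator in the rest.
3. Sample after a short incubation, such as 20 minutes.
4. Read ATP by luciferase against standards in each buffer, ensuring that the reaction has enough free magnesium.
5. Measure LDH to check that the cells stayed intact.

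A larger low-calcium response in the new line, without extra lysis, indicates CALHM1-dependent release.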